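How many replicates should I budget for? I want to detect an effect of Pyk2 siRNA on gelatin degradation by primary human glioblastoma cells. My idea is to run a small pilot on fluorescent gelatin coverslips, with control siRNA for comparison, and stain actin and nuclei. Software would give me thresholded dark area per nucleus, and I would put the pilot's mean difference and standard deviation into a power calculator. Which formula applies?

For two independent groups, 80% power and a two-sided 5% test, you need roughly 16 × (SD/difference)² biological replicates per group. Both inputs must describe digestion, though. In some primary human glioblastoma lines, Pyk2 siRNA makes cells fold and rip the gelatin, and thresholding counts the rips. That could shrink your difference by an uncertain amount, and more replicates cannot remove a bias.

Examine raw pilot images beside actin in both groups, looking for sharp gaps bordered by bright, piled-up gelatin. Remake the coating if a cell-free coverslip is torn too. If only cell-bearing coverslips tear, score several fields per group with and without tears and folds, outlined blind. Keep one threshold and count nuclei only in the regions measured. Record torn area and the share of cells dropped, since exclusion may remove the strongest responders.

If nothing tears, or both scores support the same conclusion, budget from the ordinary numbers. If they conflict, report both and repeat the pilot with the metalloprotease inhibitor GM6001 to help identify mechanical gaps. If tears and digestion remain inseparable, take neither an effect size nor a degradation claim from that condition.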